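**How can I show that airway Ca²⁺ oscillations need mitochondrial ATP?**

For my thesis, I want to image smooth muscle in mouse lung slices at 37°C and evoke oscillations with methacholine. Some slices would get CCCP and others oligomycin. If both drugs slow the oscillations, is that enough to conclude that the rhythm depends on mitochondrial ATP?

**Best answer**

No, because these drugs can agree for different reasons. In opened rat mesenteric arteries in high K⁺ at 20°C, oligomycin inhibits oscillations at least partly by raising reactive oxygen species (ROS). The mitochondrial antioxidant MitoTEMPO weakens that inhibition and leaves CCCP's intact. Warm, agonist-stimulated airways may behave differently, and findings vary among labs, so test your slices.

Set up vehicle, 1 µM oligomycin and 1 µM CCCP, each with and without 10 µM MitoTEMPO. Image before and after treatment on one schedule. Slices given only vehicle or MitoTEMPO must keep oscillating. Measure total ROS too, since a superoxide probe can miss the increase.

The key question is whether MitoTEMPO relieves inhibition beyond anything it does alone. If so, don't call that inhibition ATP dependence. If not, verify that it prevented any ROS rise.

Should oligomycin leave the rhythm untouched, confirm that it is active and use it normally. Wherever inhibition survives the antioxidant, measure ATP before writing your conclusion.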